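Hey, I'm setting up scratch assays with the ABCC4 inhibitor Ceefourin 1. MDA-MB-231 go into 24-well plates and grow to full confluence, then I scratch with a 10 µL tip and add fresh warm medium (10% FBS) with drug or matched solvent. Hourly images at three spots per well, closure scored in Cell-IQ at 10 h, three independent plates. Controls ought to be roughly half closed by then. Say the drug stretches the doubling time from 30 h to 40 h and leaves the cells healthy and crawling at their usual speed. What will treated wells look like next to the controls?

My first thought is that division helps fill a scratch, and with 10% FBS and no mitotic block, slower growth could pass for slower migration. So I want to see how much difference it can make in 10 hours.

With a 30 h doubling time, cell number rises by a factor of 2^(10/30), or about 1.26. At 40 h, it rises by 2^(10/40), or about 1.19. That leaves the treated wells with roughly 6% fewer cells at the endpoint. If I let the area recovered scale directly with cell number, a control at 50% closure corresponds to a treated well at about 47%.

I suspect even that is generous. The cultures start fully confluent, which tends to slow division, and the drug only goes on at the time of scratching, so there is no earlier density difference. MDA-MB-231 cells also enter a gap largely by crawling as loosely connected individuals, with little dependence on pressure from a growing sheet behind them. For proliferation to produce a convincing delay, say 35% closure against 50%, I would need a loss of about 30% of the recovered area, roughly five times the difference in cell number. A run lasting a day or two would worry me more, but 10 hours is only a third of a control cell cycle.

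So I expect the treated wells to look essentially like the controls, with both about half closed at 10 h and their hourly curves nearly overlapping. Any lag should be around three percentage points or less, probably lost in the variation between scratches. The assay should correctly show no appreciable effect on migration, and I wouldn't add mitomycin C or withdraw serum for a growth effect this small.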